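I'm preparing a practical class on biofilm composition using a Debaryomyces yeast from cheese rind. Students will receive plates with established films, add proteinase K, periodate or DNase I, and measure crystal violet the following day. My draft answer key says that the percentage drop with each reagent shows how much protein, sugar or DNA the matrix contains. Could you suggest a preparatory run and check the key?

Change the key so that staining can move either way. The signal combines how much film survives washing with how readily it takes up dye, so it cannot give polymer percentages. Protease and periodate can deepen staining, perhaps because a partly cut film spreads out without coming off. That explanation is tentative, and your yeast needs its own test.

Run all three reagents, including DNase, since even a mature film in salty medium may depend on DNA. Pair each with its full buffer and with cell-free wells. Stain some films at dosing to see whether the controls keep developing, and photograph everything before eluting the dye.

Subtract the appropriate blanks and divide treated absorbance by control absorbance. Tell students that values below one support a role in building or holding the film. Values around one require proof that the reagent was active. Values above one prove neither growth nor a missing polymer. For those, count attached cells in duplicate wells, because more colour without more cells points to altered dye binding.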